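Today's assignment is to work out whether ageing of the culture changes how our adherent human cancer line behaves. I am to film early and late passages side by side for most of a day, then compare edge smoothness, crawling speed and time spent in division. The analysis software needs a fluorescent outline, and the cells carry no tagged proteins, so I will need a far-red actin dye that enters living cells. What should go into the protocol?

The most important step is choosing the dye, and I will choose SiR-XActin. My habit would be a little SiR-actin, with verapamil if it looked dim. But in live HeLa cells, SiR-actin makes the membrane bleb and the actin clump within six hours, even at 100 nM. With verapamil, that starts as early as one hour, including in cells that aren't dividing. At 500 nM it slows their crawling too. Edge smoothness and speed are two of my three readouts. Some lines don't bleb, but I have no grounds for assuming that a low dose leaves mine alone.

Staining both passages alike wouldn't rescue me, because they needn't respond alike to the dye. SiR-XActin largely avoids these artefacts in HeLa, where migration and division timing show no significant change. That may be because it grips actin much less tightly, though my choice doesn't depend on that explanation.

First, I will add it to the culture medium at 1 µM. The routine dose is 500 nM, but long films and division measurements call for the higher one.

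Second, I will leave the verapamil in the freezer.

Third, I will give the cells about two hours under their normal culture conditions.

Fourth, I will start filming without a rinse, exciting near 652 nm. If I refresh the medium, the new medium gets the same concentration of probe.

If our line is HeLa, that is the whole protocol. For a different line, I will add solvent-only wells to the same plate, compare shape and movement by transmitted light to the last frame, and look for aggregates in the stained wells. I expect them to match, and would first try a lower dose and dimmer illumination if they didn't.

I am writing both passages into the protocol at 1 µM SiR-XActin, added two hours early and left on throughout, without verapamil.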